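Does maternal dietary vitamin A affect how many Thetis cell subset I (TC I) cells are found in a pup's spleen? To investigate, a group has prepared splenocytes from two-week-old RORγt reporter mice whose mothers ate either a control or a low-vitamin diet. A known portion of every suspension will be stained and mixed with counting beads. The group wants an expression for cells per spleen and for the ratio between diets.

The estimate follows from tracing a cell from the suspension to the final plot.

1. Let the suspension contain N TC I. Staining a fraction f puts Nf of them in the tube.

2. If B beads are added and b are acquired, the instrument samples b/B of that tube. It records E = Nf(b/B) TC I.

3. A conventional RORγt+ gate accepts only the proportion q that exceed the reporter threshold. The bead-corrected result is then qN.

4. For TC I, q is far below one, because they express less RORγt than any other Thetis subset. In mesenteric nodes at two weeks, expect nearly half to go undetected. Substituting RORγt-Cre fate mapping does not bring q near one, since most of these cells remain unlabelled.

5. The apparent ratio between diets is consequently (q₂/q₁) × (N₂/N₁). A diet that merely changes RORγt expression will seem to change cell number. Doubling both counts leaves this error intact.

6. To eliminate q, identify the cells without RORγt. Select live CD45+ singlets that lack TCRβ, TCRγδ, CD19, B220, NK1.1, CD88 and Ly6C and are not Siglec-F-high. Exclude CXCR6+ lymphoid tissue inducer cells. Retain MHCII-high cells, then separate NCAM1+ cells from conventional dendritic cells using a fluorescence-minus-one boundary. Take every event in this gate as E.

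7. Solving step 2 gives N = E × (B/b) ÷ f. Compute this for each animal, and form the dietary ratio from the group means.

8. Now measure q inside the final gate, with a reporter-free mouse defining background. Present N, q and 1 − q together. The product qN should be labelled RORγt+ TC I.

Step 6 assumes that the gated cells really are TC I. That has support for one reporter in two-week-old mesenteric nodes, and neither the gate's purity nor q can be assumed in spleen. Before interpreting the ratio, look for AIRE in the splenic reporter-negative cells and, for firmer evidence, sort and sequence them.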